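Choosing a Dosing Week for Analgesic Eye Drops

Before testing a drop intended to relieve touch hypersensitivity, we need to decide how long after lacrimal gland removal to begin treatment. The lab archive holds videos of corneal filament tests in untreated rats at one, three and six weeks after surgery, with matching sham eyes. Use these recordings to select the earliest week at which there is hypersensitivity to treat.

A quick tally of all blinks could select a week when pressure responses are actually reduced, because blinks on withdrawal inflate the total.

1. Mark contact and lift-off in each clip, since press durations vary.
2. Calculate the percentage of presses with a blink starting between those marks, because this is the sensitivity score.
3. Report separately the percentage with a blink only just after lift-off, plus the total, to expose any reversal.
4. Choose the earliest week when sensitivity reliably exceeds sham. Check every week, because evidence on when reversal occurs is sparse.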